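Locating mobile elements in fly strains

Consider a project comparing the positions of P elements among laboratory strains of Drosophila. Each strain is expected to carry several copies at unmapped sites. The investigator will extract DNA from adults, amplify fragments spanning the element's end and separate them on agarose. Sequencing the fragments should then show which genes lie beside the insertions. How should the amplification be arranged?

Ordinary PCR requires known sequence at both ends, and here only one end is known. Adapter ligation followed by nested PCR solves this, but at the price of extra enzymes, primers and transfers. A shorter procedure delivers authentic junctions for Ac in the highly repetitive maize genome and is the sensible starting point. Because its specificity has not been established in flies, the first run includes single-primer controls.

Three kinds of oligonucleotide are needed. The specific primer points out of the element, anneals at 72°C and bears a 19-base tail at its 5' end. The walker begins with an identical tail, continues with ten degenerate bases and finishes with a six-base palindrome. The third is the tail by itself. Prepare several walkers and try them one at a time.

For the first round, assemble three tubes containing 30–40 ng DNA each. One receives 0.2 µM specific primer, another 0.3–0.5 µM walker, and the third both. Perform about 20 cycles with annealing at 72°C, which copy the flanks linearly. Follow with one to three permissive cycles at 55–65°C, during which the walker can prime on those copies.

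For the second round, dilute all three reactions 20- to 30-fold into mixtures containing 0.4 µM tail primer. Amplify for 23–29 cycles with combined annealing and extension at 70–72°C, and run the products side by side. The procedure recovers an unknown proportion of insertions, so the bands should not be read as a full catalog.

The controls determine what follows, and a faint smear in either needs no action. Bands from the walker alone are a reason to try fewer permissive cycles or a different walker first. Bands from the specific primer alone may come from mispriming or from closely spaced inverted elements, and should be cloned and sequenced before the primer is replaced. If bands are confined to the complete reaction, clone and sequence a few. Once these show P element sequence running beyond the primer into adjacent DNA, survey the other strains without ligation or nesting.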